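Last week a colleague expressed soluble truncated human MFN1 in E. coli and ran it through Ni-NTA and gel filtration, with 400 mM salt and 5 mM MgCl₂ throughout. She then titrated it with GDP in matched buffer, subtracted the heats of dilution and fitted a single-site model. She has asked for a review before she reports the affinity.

Her preparation is appropriate. These buffers cause trouble with truncated MFN2, which releases GDP slowly and comes out of bacteria mostly as nucleotide-loaded dimers. That protein needs magnesium withheld until gel filtration, with 1 M NaCl during lysis and Ni-NTA and 800 mM during dialysis. Her protein, however, is MFN1, which lets go of GDP roughly ten times faster and does not need stripping. She has no reason to repurify it. She should inspect the fit residuals as usual and report the affinity together with her buffer conditions.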